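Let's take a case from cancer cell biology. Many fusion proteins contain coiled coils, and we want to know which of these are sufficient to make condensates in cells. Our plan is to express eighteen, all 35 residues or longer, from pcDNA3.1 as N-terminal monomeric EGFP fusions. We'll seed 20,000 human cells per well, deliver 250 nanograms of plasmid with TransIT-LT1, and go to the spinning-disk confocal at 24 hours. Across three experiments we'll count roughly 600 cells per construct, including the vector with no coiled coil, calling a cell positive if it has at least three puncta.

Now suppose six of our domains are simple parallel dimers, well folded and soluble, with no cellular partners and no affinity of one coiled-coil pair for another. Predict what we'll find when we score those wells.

Puncta counting is suited to multivalent proteins, whose repeated domains or sticky disordered regions let each molecule contact several others. It relies on those contacts building a network that concentrates fluorescence well above its surroundings. A simple parallel dimer lacks that property. Each helix uses its binding face on one partner, and with no cellular partners or attraction between pairs, assembly stops at two chains. Higher expression merely makes more dimers, each far too small to appear as a punctum.

The assay also relies on an inert tag. Each dimer carries two mEGFP molecules, so attraction between tags could in principle link dimers together. However, the monomerising substitution weakens GFP self-association to a dissociation constant of roughly tens of millimolar, whereas transient expression typically gives roughly micromolar to tens of micromolar protein. Only around a tenth of a percent of tags or fewer would link different dimers, and two such weak contacts per dimer cannot sustain a network. The tag might nudge a highly multivalent assembly already near its threshold, but these domains are far from that condition.

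Finally, the score assumes that bright spots are condensates. Very highly expressing or unhealthy cells can contain occasional aggregates or fluorescent vesicles. Well-folded, soluble domains give little reason for these to become more common, the requirement for three puncta excludes isolated specks, and the vector control measures the remaining background.

All six constructs should therefore show diffuse fluorescence and score at or near the mEGFP-only level, probably from zero to a few percent of cells as a rough estimate. Larger dimers may be somewhat more excluded from the nucleus, but that will not make them punctate. These will be true negatives, showing that dimerisation by these coiled coils is insufficient to make condensates, although it could still contribute in a full-length fusion that supplies other interactions.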